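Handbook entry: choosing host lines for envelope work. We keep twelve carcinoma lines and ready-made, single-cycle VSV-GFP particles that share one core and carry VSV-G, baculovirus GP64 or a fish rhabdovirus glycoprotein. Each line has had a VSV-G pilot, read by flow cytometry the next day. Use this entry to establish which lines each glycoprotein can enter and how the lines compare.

A table restricted to pilot-positive lines can omit good hosts, because cells that exclude VSV-G may readily admit another glycoprotein.

1. Run all envelopes on all twelve lines at equal cell numbers, since the pilot tested only one route. Add a broadly active control using another receptor.
2. Set each line's threshold from replicate, dose-matched envelope-free wells, because background varies.
3. Keep any line where any envelope reproducibly exceeds threshold. The core works there, so failures of other validated stocks suggest entry blocks. Mark wholly negative lines unresolved.
4. Convert unsaturated positive fractions to m = −ln(1 − p), allowing for multiple hits. Calculate T = (m − m_background)/stock volume.
5. Report log10(T_line/T_reference), using the same stock on a fixed susceptible line, with upper bounds for negatives. Never divide by VSV-G, whose poor entry would inflate the score.
6. Reread negatives at 72 hours to catch delayed signal.

This scoring is an untested convention, and the evidence covers few resistant lines. Confirm lone positives by antibody blocking or receptor knockdown.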